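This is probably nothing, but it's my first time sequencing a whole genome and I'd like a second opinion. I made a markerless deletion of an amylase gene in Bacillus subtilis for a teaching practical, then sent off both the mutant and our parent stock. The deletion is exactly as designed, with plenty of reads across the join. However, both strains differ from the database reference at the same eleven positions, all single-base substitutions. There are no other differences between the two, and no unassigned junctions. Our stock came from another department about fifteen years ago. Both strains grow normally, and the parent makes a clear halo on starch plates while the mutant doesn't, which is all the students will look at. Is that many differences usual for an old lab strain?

Yes, eleven substitutions is entirely ordinary for an old B. subtilis lab stock. Copies of the same strain held in different labs commonly differ by a handful to a few dozen positions. Some changes accumulate during passaging, some will have been there before your stock arrived, and a few may be errors in the reference itself.

The comparison that matters is mutant against parent, and yours is as clean as it could be. Both carry all eleven differences, so these predate your construction, and the only change you introduced is the intended deletion. The starch plates agree. There's no need to confirm the substitutions by Sanger or repair them, and the strains are ready for the practical.

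Freeze both in 15 to 20% glycerol at minus 80°C, and streak from those stocks for each year's class so that they remain a matched pair. Save the reads and variant list with the reference accession and version, so that whoever sequences them next recognises the same eleven positions.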